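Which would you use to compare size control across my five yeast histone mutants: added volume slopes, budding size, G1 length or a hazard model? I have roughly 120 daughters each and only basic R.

I'd use G1 length, adjusted for birth size because small newborns normally wait longer. It asks whether a mutant daughter buds sooner or later than a wild-type daughter born equally large, is little affected by moderately slow growth, works with 120 cells per strain, and needs only linear regression.

Plot G1 minutes against log birth volume for each strain, checking that the trends are roughly straight and parallel. Then set wild type as the reference with relevel() and run fit <- lm(g1_min ~ log(birth_vol) + strain + day, data = d), with strain and day as factors. Use coef(fit) and confint(fit) to get differences, so 10 for a mutant means it buds 10 minutes later at the same birth size. Check that birth sizes overlap between strains, and correct the five comparisons using p.adjust() with the Holm method.

Cells from one movie aren't independent replicates, so those intervals will be optimistic. Show each experiment's estimate and look for agreement across about three independent cultures. If each strain was filmed once, repeat the interesting ones before measuring more cells from the same movies.

Added volume slopes answer a different question, namely how strongly cells compensate for being born small. They are the better choice if you suspect that compensation is lost, but 120 cells will reveal only large differences, and errors in birth volume make the slopes artificially negative. Report them as a secondary result with confidence intervals.

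Budding size is a useful cross-check, since a truly shortened G1 should reduce it. It misleads on its own, because a slow grower adds less volume in the same time and buds small with normal size control. Histone mutants often grow slowly, so also compare G1 growth rates, calculated as log(bud_vol/birth_vol) divided by G1 length. If doubling takes much over two hours, growth may affect timing too. Check by filming wild type on a carbon source that slows it similarly and seeing whether its curve of G1 length against birth size shifts.

A hazard model earns its extra work mainly when many daughters, say over 10%, haven't budded by the end of the movie, since dropping them favors fast cells. You can usually avoid that by including only daughters born early enough for nearly all of them to bud.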